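An empty gel lane at harvest suggests that a yeast never made its protein. In diluted fermentation salts, however, the protein may have been made and then destroyed. Dilution also shrinks the ammonium reserve, possibly starving cells into releasing proteases. The general risk is that simplifying a medium removes support that nobody was tracking.

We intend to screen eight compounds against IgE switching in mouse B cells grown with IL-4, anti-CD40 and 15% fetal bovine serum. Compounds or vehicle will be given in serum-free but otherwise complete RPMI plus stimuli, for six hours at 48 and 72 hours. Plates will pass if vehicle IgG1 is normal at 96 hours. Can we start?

This plan also thins a medium without checking what remains, which can make competent cells look unproductive.

| Part | Yeast | B cells |
|---|---|---|
| Kept | Carbon feed | Stimuli |
| Cut | Salts | Serum |
| Lost unnoticed | Nitrogen reserve | Glucocorticoids |
| False reading | Poor expression | Poor IgE switching |

The B cells lack a hormone, so extra nutrients are the wrong repair. Serum glucocorticoids promote IgE switching, and two six-hour gaps lower it while leaving IgG1 near normal. Weakened plates would therefore pass.

Before starting, add about 100 ng/mL corticosterone or dexamethasone to every compound and vehicle well during both gaps. Neither adds protein. Include equally washed continuous-serum wells, and pass plates only when vehicle IgE is close to theirs.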